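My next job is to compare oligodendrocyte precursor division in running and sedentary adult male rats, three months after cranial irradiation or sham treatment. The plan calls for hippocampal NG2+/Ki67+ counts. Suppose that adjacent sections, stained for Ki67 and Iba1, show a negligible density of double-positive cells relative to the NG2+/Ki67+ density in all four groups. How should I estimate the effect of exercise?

The adjacent sections contain hardly any dividing Iba1+ cells, whichever group I look at. That matters because dividing microglia can label for NG2 in adult male rats and usually remain branched, so they can pass for precursors. Were they plentiful, I would triple-label and measure their share. Here, even if every one were NG2+, they would add almost nothing to my totals. I will count NG2+/Ki67+ cells per cubic millimeter in each rat and compare runners with sedentary animals as planned.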